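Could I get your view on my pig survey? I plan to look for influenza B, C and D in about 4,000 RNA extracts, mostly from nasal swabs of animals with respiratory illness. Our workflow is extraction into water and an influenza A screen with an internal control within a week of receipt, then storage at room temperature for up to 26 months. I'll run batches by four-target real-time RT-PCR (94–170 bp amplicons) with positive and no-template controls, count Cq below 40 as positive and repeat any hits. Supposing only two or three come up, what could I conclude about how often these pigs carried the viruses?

Viral RNA first has to reach the swab, so only animals shedding nasally that day are represented. Extraction then loses some RNA, but the internal control checks recovery and inhibition during that first week.

The extract next sits in water at room temperature for up to 26 months. The modest losses expected in a freezer are no guide here. Stripped of its protective proteins, RNA is exposed to trace RNases, metal-catalysed hydrolysis and adsorption to the tube. Any break within the target prevents that copy from amplifying. Short amplicons tolerate some fragmentation, but a hundredfold loss adds about 6.6 cycles, taking a Cq 34 sample past the cutoff. Losses of that size or greater are plausible, and will vary between tubes.

No later step reveals this. The internal control was read before storage, positive controls show only that the PCR works, and repeating hits cannot recover missed infections.

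Two or three hits would therefore show that these viruses were present, ideally confirmed by sequencing, but would not show that they were rare. The resulting 0.05–0.075% is a detection rate in aged extracts and could substantially understate carriage. Before screening, stored influenza A positives spanning the range of storage times and original Cq values should be retested with the original assay, along with the internal control if it is RNA. Little change would support a low prevalence among the sampled pigs. Large shifts or dropouts would call for frozen original swabs or fresh sampling. Remaining and future extracts belong at −80°C.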